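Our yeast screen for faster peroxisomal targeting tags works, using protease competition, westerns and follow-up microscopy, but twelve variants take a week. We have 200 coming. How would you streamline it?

I'd turn the protease competition into a fluorescence readout in 96-well plates, and keep microscopy for the best ten or so. At your current pace, 200 variants is about four months, so two or three weeks of conversion is worth it.

Assuming your tags are C-terminal, arrange the reporter so that TEV cleavage exposes an N-terminal degron on a fluorescent protein. Reporter caught in the cytosol is destroyed, while imported reporter stays bright. Add a second, untargeted colour to normalise expression. Validate this on twelve variants you've ranked by microscopy, and choose a TEV level that puts your current best tag mid-range, leaving room for faster ones.

Meanwhile, order the tags as oligos in plates and clone them by Golden Gate into one dropout vector. Integrate at a single locus in a strain already carrying TEV, using lithium acetate transformation in plates, and pick three colonies each. Grow them in 0.5 mL in deep-well blocks, dilute to about OD 0.1, and read 10,000 cells per well by flow after at least two doublings, keeping any induction time fixed. Put your best tag, a weak tag and a tagless control on every plate. That is seven or eight plates, or roughly two to three weeks including cloning.

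Run each variant without TEV as well, which doubles the reading but catches tags that merely change protein stability. Sequence the hits, then confirm them by imaging with a peroxisomal marker. Use a reporter in which cleavage separates a fluorophore from the tag, and rank by that fluorophore's peroxisomal to cytosolic brightness at matched TEV levels. Blots can hide real differences, probably because TEV rides into peroxisomes on its substrate and keeps cutting.

If you have no cytometer or the new reporter misranks your known tags, do that imaging in glass-bottom plates with automated segmentation. Batch westerns as a first pass only if they separate your known tags as imaging does. Harvest in blocks, use a quick NaOH extraction followed by boiling in sample buffer, and load 26-well gels with a multichannel pipette. One pass is about ten gels, after which you image only the leaders. Check first that this extraction matches your usual ratios. Pooled sorting and amplicon sequencing become the better choice if you expect thousands of variants later.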